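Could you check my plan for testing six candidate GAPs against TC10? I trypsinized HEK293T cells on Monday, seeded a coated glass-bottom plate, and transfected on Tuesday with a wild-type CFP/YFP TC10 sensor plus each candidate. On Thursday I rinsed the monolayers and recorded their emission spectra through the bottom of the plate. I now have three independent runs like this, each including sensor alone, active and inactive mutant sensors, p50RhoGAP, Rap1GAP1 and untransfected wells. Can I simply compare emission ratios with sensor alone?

Compare each candidate's ratio with sensor alone from the same run, just as you propose. Subtract the untransfected blank, calculate R as emission near 527 nm divided by emission near 475 nm, and look for a decrease that repeats across your three transfections.

This comparison can mislead when cells are trypsinized just before reading. That treatment can take the wild-type TC10 sensor from nearly fully active to baseline, leaving a GAP nothing to lower. Your cells met trypsin only at seeding, three days earlier, and you measured them as attached monolayers. Your preparation therefore needs no change.

Make the usual control checks as you go. Calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, where a value near one means there is ample room for a decrease. Confirm that p50RhoGAP lowers the ratio and Rap1GAP1 does not. If those checks hold, report candidates that consistently lower R as hits. They can reduce TC10 activity when overexpressed in cells, although this assay cannot tell you whether they act directly.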